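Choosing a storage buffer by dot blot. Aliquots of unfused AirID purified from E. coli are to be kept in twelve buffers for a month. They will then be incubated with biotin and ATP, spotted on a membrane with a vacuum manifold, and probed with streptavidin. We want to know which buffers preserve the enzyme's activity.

The usual shortcut is to spot the enzyme alone and rank its biotin signal, but that could fail every buffer. Active unfused AirID has no detectable self-band on gel blots, and you should expect the same blindness in dots.

1. Add unbiotinylated AviTag protein to each reaction, so that working enzyme has a target.
2. Begin with 2 µM AirID, 1 µM target, 25 µM biotin, 1 µM ATP and 5.5 mM magnesium chloride, for half an hour at 37 °C. Increase ATP if dots are weak, since this recipe is suited to radiolabel.
3. Spot starting samples, enzyme-only reactions and no-enzyme reactions as well. Dots cannot separate proteins, so these identify background, which you must clear up first.
4. Run representative reactions on a gel, with a target sized differently from AirID, and blot for biotin and tag to locate the label.
5. Choose a buffer that preserves target labelling. That establishes catalysis alone, so follow it with a bait fusion and known partner to confirm proximity labelling.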